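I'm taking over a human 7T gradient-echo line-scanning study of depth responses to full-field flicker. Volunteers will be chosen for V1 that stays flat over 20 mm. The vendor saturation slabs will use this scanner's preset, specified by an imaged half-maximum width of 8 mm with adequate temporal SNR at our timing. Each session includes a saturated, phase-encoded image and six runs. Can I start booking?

The line is bounded by head-sized bands, and those never cut off crisply. Tissue under their margins is added in, which is why a +4 mm gap can give 7–9 mm, and why some scanners need overlap to get even there. I'd be in trouble if I were taking the console gap for the width, or if the real line took in bending or differently activated cortex.

Neither applies. The 8 mm refers to the imaged line on this machine. It fits comfortably within 20 mm of flat cortex, all driven by the stimulus, so the flanks contribute the same layers doing the same thing. This is just what standard slabs suit. Tightening would spend signal, and four custom bands would buy a 4 mm line that I don't need. I'll book the sessions with the preset unchanged.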